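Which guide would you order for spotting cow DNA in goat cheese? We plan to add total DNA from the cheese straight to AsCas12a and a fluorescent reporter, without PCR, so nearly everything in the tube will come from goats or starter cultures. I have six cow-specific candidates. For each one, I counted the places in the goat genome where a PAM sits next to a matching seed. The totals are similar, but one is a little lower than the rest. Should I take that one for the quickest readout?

Best answer: Unrelated DNA can slow guides by severalfold different amounts even when those decoy sites are equally common, probably in part because some seeds linger longer at each. Your counts therefore cannot settle this. Read the first eight spacer bases beside the PAM, on the guide strand. Favor five or more purines (A or G), then low GC. Avoid pyrimidine-rich seeds, especially uracil-rich ones, which tend to suffer most. The rule rests on limited evidence, so test your favorites in goat cheese DNA and keep whichever reaches half its plateau fluorescence soonest.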